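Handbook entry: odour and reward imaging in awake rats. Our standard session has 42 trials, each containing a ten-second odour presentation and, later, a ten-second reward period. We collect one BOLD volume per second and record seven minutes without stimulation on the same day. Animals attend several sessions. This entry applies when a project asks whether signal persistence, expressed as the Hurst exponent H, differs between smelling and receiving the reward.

1. Cut up the resting recording before using it as a reference. Divide it into 42 ten-volume blocks, shuffle them and join them. The task phases must also be assembled from pieces, which generally pushes H above the uncut task value and close to that of segmented rest. An uncut baseline could make a processing shift of a few tenths look like a response to odour.

2. Build the odour and reward series for each region. Take ten volumes from each onset and keep the trials in order. All three series now have 420 points and equally frequent joins.

3. Calculate the fluctuation function. Demean each series, sum it cumulatively and subtract a fitted quadratic within windows of length s to remove local trends. F(s) is the root-mean-square residual.

4. Average F(s) over sessions, keeping regions and conditions separate. Obtain H from log F = H log s + c. Use the same small scales throughout, choosing a stretch where every curve is straight, because the range affects the slope.

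5. Contrast odour, reward and segmented rest within each region. A whole-brain mean can erase a substantial difference confined to a few structures.

6. Verify the calculation. Randomly ordered time points should give about 0.5, whereas reordered blocks retain their internal smoothness and can stay high. The spectral exponent β should be near 2H − 1 unless nonstationarity distorts it.

7. Measure the shift from the intact run in your animals. The evidence is sparse and comes from humans, and different timing or strong activation may change the outcome. Refitting intact runs on your chosen scales probes the fitting range, while cutting rest at the task's onsets reproduces its order and gaps. Neither control has been validated.

8. Report H as a comparative measure of short-scale structure. Ten-second pieces cannot demonstrate long-range memory, and they may include neighbouring events such as licking.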